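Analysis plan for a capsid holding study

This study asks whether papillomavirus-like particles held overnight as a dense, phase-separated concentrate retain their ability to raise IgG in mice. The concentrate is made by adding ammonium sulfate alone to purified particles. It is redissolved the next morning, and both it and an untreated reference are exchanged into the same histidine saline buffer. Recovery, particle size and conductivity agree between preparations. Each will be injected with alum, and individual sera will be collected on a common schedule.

Rationale. A reduced response would be the starting expectation for particles released from poly(lysine)/poly(glutamate) coacervates and given with alum. In those preparations, residual polypeptides may mask epitopes or compete for adjuvant, and the release solution may also interfere. Here the dense phase is formed with salt alone, and both preparations end in the same buffer. Those sources of interference are absent. We will therefore use a standard two-group noninferiority analysis without assuming a deficit.

Margin and sample size. Before dosing, we will record the lowest acceptable ratio of geometric mean titers, concentrate over reference. Group size will be calculated from that margin, the desired power and the expected variability of log titers, assuming a true ratio of one.

Allocation. Mice will be randomized to the two preparations, with treatments balanced across cages. Antigen mass, alum dose, mixing time, injection volume and route will be identical.

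Measurement. Staff unaware of allocation will test serial dilutions of each serum by ELISA against untreated particles. Every plate will carry samples from both groups, a reference serum and a negative control. The endpoint cutoff and the handling of nonresponders will be fixed in advance. Sera above the assay range will be diluted further and retested.

Estimation. Each mouse will contribute one log10 titer. We will calculate d as the concentrate group's mean minus the reference group's mean, with a 95% Welch confidence interval from L to U. The reported ratio will be 10^d, with limits of 10^L and 10^U. Individual titers will be plotted, and all exclusions will be explained.

Decision. Immunogenicity will be declared preserved if 10^L exceeds the margin. An interval spanning the margin will be reported as inconclusive, and one wholly below it as an unacceptable loss. The conclusion will apply to binding IgG under this holding condition and dosing schedule.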